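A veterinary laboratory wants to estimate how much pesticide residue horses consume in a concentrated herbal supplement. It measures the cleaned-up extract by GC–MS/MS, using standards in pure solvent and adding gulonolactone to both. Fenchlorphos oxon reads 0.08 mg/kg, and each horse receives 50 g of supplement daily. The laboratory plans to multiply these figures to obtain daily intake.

Only the sample vials contain both herbal matrix and gulonolactone. That combination may roughly halve the response of fenchlorphos oxon or paraoxon-methyl, even while improving other analytes.

Standards give signal S = kc, for sensitivity k and concentration c. Samples give S = Rkc, where R is apparent recovery. The reported concentration is therefore Rc, so c = reading/R. With R provisionally 0.5, the apparent 4 µg daily intake becomes 8 µg.

That factor is unverified for this supplement. Measure R as net pre-extraction spike response divided by equivalent solvent response, with and without protectant, and requantify by standard addition before reporting intake.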